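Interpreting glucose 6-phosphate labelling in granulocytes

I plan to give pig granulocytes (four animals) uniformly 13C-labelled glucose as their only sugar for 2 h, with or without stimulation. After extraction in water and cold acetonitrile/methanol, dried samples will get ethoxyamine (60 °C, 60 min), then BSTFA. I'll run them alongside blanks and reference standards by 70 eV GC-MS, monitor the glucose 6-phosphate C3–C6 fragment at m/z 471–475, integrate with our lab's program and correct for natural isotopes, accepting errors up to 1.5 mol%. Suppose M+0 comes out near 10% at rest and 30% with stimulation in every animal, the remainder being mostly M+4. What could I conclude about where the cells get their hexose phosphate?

My first question is whether the extra M+0 really belongs to glucose 6-phosphate. Standards lack the cell matrix, and blanks lack anything stimulation produces, so a co-eluting ion at m/z 471 wouldn't necessarily cancel. But to turn 10% into 30%, it would have to add nearly 30% of the true fragment signal, selectively in stimulated cells, in all four pigs. That is unlikely for a heavy fragment at the right retention time, and peak shape and a second fragment would probably expose it.

Detector or integration bias could also differ between conditions if pool sizes change. With unsaturated peaks, though, I'd expect a few mol% at most, against a 20-point shift.

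Could I be seeing leftover starting metabolite? Hexose phosphate turns over in minutes or less, so little should remain after two hours. Pentose phosphate scrambling can't create unlabelled carbon either, and the scarcity of intermediate masses points to intact unlabelled units entering.

I'd conclude that medium glucose supplies about 90% of the pool at rest and 70% after stimulation, with an unlabelled source roughly tripling its share. That source is most likely glycogen, which granulocytes store abundantly. These are proportions, so glucose uptake needn't have fallen. Measuring glycogen loss or inhibiting glycogen phosphorylase would confirm the source.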